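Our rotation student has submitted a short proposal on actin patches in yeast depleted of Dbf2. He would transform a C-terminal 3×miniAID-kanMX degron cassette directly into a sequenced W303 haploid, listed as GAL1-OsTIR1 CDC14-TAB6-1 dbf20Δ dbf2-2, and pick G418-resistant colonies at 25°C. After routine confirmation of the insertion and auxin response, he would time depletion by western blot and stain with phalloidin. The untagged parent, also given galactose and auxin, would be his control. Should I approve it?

Yes, the proposal is sound. Direct tagging fails in W303 dbf2-2 dbf20Δ cells that have ordinary CDC14. In those cells, a C-terminal miniAID on the mutant kinase is lethal with no inducer present, above all because not enough Cdc14 phosphatase gets out of the nucleolus to finish mitosis.

His recipient already has CDC14-TAB6-1. This dominant allele reduces the nucleolus's hold on Cdc14 and supports efficient growth of the very strain he wants to make. It also leaves the switch usable, since cells with three repeats stop proliferating once galactose and auxin are supplied. He has no reason to add a cross or a round of tetrad dissection.

The rest of his design fits. His untagged parent has the same Cdc14 deregulation as the experimental cells, so that difference cannot confound the actin comparison. His blot will tell him when the kinase has been depleted, which growth alone would not. New buds in the treated culture need not alarm him, because these cells can still exit mitosis. Approve it and let him transform this week.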